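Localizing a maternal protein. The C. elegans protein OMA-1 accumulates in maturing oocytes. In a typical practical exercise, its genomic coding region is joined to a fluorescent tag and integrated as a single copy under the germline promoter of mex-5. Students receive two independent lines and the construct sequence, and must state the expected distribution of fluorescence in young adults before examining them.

A genomic coding region carries introns, and introns can activate transcription in tissues where the promoter is normally silent. The prediction must therefore cover the whole construct. Scan both intron strands for GATA-factor sites, which may add intestinal expression even for an oocyte protein, although matches alone prove nothing. Image entire animals with long exposures. Before attributing gut fluorescence to granules, subtract the mean of identically imaged, age-matched untagged animals. An excess beyond their variation, specific to the tag's channel and present in both lines, is probably genuine.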